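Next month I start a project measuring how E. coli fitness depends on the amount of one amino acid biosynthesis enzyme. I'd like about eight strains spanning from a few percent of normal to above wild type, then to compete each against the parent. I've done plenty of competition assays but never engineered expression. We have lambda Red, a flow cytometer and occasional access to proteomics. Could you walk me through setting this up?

I would vary the ribosome binding site at the native locus, which avoids plasmid burden and keeps the native promoter. Check the operon first, avoiding attenuators and overlapping genes. Feedback may compensate for weak variants, so if the range compresses or cannot exceed wild type, use constitutive promoters. If downstream genes would be affected, delete the gene in frame and express it from a neutral site.

Design about 16 variants with the RBS Calculator, spanning roughly 2 to 300 percent on a log scale, since predictions often miss severalfold. Introduce them scarlessly with lambda Red and cat-sacB counterselection, rebuilding wild type alongside as a control. Supply the amino acid throughout construction to avoid selecting suppressors, then sequence and freeze two independent clones each.

Measure the untagged enzyme in one batched proteomics run, using cells grown in your competition medium and targeted acquisition for the weakest strains. Keep eight, favouring low levels, where fitness usually changes fastest. Growth curves make a cheap prescreen. If gaps remain below wild type, randomise the start codon or try its nine single-base variants. Rank them on your own gene, because codon strengths from a reporter can shift severalfold and change order.

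Mark competitors with two fluorescent proteins at a neutral site, including colour swaps. Compete in minimal medium for about 20 generations, fewer for sick strains, counting 50,000 cells per time point. Keep cultures dilute to limit cross-feeding from the parent. Repeat with the amino acid added, which should rescue shortage but leave overexpression costs.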